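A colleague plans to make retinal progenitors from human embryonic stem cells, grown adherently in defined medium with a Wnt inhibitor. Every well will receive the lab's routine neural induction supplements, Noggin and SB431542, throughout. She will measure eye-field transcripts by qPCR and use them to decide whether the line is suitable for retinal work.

A weak signal could lead her to reject a good line when the medium is responsible. In at least one human embryonic stem cell line under these conditions, continuous Noggin and SB431542 additively repress eye-field genes while favoring other forebrain markers. A short pulse is no safe alternative, since SB431542 impairs eye-field expression even when confined to the first four days.

Inhibiting BMP and Activin/Nodal together does produce retina efficiently from grafted frog animal caps. The reason for the difference is unresolved, and the human effect concerns transcripts rather than graft fate. Laboratories also get different outcomes, so she needs to test her own cells.

She should split one starting culture into wells with SB431542 and wells with vehicle, holding Noggin, Wnt inhibitor and plating density constant. She should then measure eye-field genes, including RAX, alongside other forebrain markers on the same days, and repeat this across independent differentiations.

She should judge the line by its better condition and keep SB431542 only if it improves retinal output.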